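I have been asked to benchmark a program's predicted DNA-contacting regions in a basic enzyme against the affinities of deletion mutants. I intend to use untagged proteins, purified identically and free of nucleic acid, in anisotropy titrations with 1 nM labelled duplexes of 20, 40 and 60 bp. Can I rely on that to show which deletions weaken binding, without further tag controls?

Yes, for those duplexes. The shortcut of one shared tag and one short probe is what can mislead. There is an enzyme whose truncation is weakened by an N-terminal tag that spares the full-length protein, and whose real deficit appears only on longer DNA. My design covers both problems. Fusions at each end become necessary only if I move into cells. I will go ahead, divide each deletion's Kd by the full-length Kd at each length, and score the predictions against all three ratios.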